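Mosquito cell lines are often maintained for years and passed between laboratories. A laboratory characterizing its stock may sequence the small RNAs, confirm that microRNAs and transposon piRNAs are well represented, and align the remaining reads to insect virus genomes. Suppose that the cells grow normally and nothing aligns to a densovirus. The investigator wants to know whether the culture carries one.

The question remains open until that stock is tested directly. Small RNAs reflect what the cell's silencing pathways process, and a persistent densovirus can leave essentially none, even when another infected stock of the same line makes plenty. How often this happens is unknown. Neither library quality nor greater depth compensates for molecules that were never made. Record "undetermined; no viral small RNAs detected," then run PCR on extracted DNA, or RT-PCR, with two viral amplicons, a host gene, and positive and negative controls. A confirmed positive overrides the empty profile.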